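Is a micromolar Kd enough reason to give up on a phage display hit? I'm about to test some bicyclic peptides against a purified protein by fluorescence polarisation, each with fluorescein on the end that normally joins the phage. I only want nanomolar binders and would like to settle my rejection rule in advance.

Not while the dye is attached. The same bicyclic peptide can look micromolar with fluorescein on its phage-fused C-terminus and at least a hundredfold tighter with it on the N-terminus. That knowledge is limited to one E. coli PBP3 ligand, so test your own system by comparing both placements whenever you make a tracer. Base your rejection rule on unlabelled peptide measured by surface plasmon resonance. If that is also weak, let the hit go. If it is much tighter, keep the hit and relocate or rework the label.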